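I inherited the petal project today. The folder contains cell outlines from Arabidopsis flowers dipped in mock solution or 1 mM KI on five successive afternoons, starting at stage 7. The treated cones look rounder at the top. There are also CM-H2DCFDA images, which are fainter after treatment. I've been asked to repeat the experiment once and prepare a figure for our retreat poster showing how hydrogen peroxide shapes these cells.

Ordinarily I would put the faint stain beside the rounded cones and blame peroxide loss, but that assumes superoxide stayed put. After days of KI, its signal is likely to have climbed, and nothing in this folder would reveal that.

My repeat therefore needs dihydroethidium (DHE) too. I'll allocate stage 14 sibling petals to 40 µM DHE or 10 µM CM-H2DCFDA for 30 minutes, with three washes after the latter. I also want a 5 mM n-propyl gallate group to confirm that scavenging superoxide dims DHE.

I normally set gain on controls, but here the KI petals should be brightest with DHE, so they will set that channel. Mock will set CM-H2DCFDA. With settings frozen, I'll measure mid-blade adaxial cells, remove background and take treated over mock.

I'm predicting a DHE ratio above one and a CM-H2DCFDA ratio below it. Experience elsewhere is mixed, so I need to see that in our plants. If I do, both panels go on the poster, and the caption will say that either change, or both, could explain the rounding.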